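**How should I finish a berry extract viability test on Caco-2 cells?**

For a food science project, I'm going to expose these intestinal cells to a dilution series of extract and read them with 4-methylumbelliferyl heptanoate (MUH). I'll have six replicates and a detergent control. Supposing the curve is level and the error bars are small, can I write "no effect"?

An esterase assay can detect wholesale killing yet overlook a partial loss. MUH does this in human glioblastoma cells given 4 mM dehydroascorbic acid, staying nearly level while sulforhodamine B (SRB) shows substantially less attached protein. Your extract and cells may or may not share that problem, and small error bars won't tell you.

After reading fluorescence, immediately give the same wells two cold phosphate-buffered saline washes, then 10% trichloroacetic acid for 30 minutes at 4 °C, then standard SRB staining. Present both as percentages of untreated wells. Should SRB alone decline beyond replicate scatter, go with SRB.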